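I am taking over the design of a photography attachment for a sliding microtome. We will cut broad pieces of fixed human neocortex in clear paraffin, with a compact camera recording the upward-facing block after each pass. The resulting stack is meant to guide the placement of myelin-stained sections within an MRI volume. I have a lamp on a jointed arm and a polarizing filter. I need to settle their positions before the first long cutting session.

The microtome is different, but the optical surface is still neocortex in paraffin. If I light it exactly at Brewster's angle, I will get weak contrast and prominent stripes running vertically in the picture.

I will use that geometry only as a starting point, with lamp and camera on opposite sides, 57° from the face's normal, and the filter on the lens passing s-polarized light. Then I will raise the lamp alone a few degrees, pointing it down at the block. This improves contrast and flips the brightness order of gray and white matter, so my labels must come from anatomy.

Some striping will survive. Is the knife responsible? My guess is that it is, but I will not plan on a fresh blade curing it. Nor will I keep lifting until the stripes vanish, because buried tissue can begin to show. A tissue edge dipping under the wax is where I will look for that.

I will clamp the arm at the first clear view of the cut plane alone and leave it there all session.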